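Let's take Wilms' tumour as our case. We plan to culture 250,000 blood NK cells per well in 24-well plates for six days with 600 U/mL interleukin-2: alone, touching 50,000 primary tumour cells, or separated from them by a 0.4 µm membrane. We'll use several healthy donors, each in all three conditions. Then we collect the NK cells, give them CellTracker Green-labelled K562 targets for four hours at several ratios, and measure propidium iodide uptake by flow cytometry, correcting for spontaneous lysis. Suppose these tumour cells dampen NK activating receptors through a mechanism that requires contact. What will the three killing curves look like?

Let's put the effector-to-target ratio on the horizontal axis and corrected K562 death on the vertical. Six days in IL-2 gives us strong killers, and K562 killing depends on activating receptors such as NKG2D and NKp30, so dampening those should show.

Could the tumour simply kill our NK cells and mimic suppression? To shift the curve twofold, we would have to lose about half our effectors without noticing. With five NK cells per tumour cell and abundant IL-2 supporting survival, that is unlikely, and setting ratios from viable NK counts at harvest takes care of it.

Could carried-over tumour cells distort the readout? They are unlabelled, so they fall outside our green target gate. They also start outnumbered and are largely adherent, so too few should transfer to compete much with K562.

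So we draw NK cells alone as the top curve, rising with ratio towards a plateau. The membrane curve lies on or close to it, because soluble factors cross but contact is prevented. The contact curve sits lower and to the right, with the clearest gap at ratios below saturation. Absolute killing will vary between donors, but we expect that ordering within each.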